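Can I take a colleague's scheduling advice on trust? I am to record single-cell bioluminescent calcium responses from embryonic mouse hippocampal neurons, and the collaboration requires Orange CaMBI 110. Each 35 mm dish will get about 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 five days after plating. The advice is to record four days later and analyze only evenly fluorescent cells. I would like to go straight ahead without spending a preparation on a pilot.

Yes, I can skip the pilot, because my cells, vector, dose and transduction age are the ones that advice applies to. Under these conditions, day 4 yields measurable responses, whereas one day later the sensor is extensively clumped into fluorescent spots. Spotted neurons barely glow with furimazine and show no response when stimulated. My instinct to buy more photons with more time would cost me the cells I need.

What I can't skip is looking at each cell, since a usable day doesn't guarantee that every neuron is diffuse. My procedure will be as follows.

1. I will reserve the microscope first and count backward. Transduction falls four days before the session and plating nine days before it, so a Wednesday plating means virus on Monday and recording on Friday.
2. At the session, I will save a fluorescence image of every field and label each neuron as diffuse or punctate. Fixing those labels in advance keeps the responses from influencing my selection.
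3. I will add furimazine to 100 µM and collect a baseline with the excitation light off.
4. While still recording, I will bring potassium to about 30 mM final.
5. I will analyze the diffuse neurons and report the number excluded divided by the number inspected.

Day 4 is a workable date for this protocol, though it hasn't been shown to be the best one. If we later change the dose, promoter or serotype, I will count both kinds of cell on days 3, 4 and 5, because neither the same timing nor freedom from puncta can be assumed. Given a free choice of sensor, I would take BRIC with 100 µM diphenylterazine, which stays diffuse and responds more strongly.

For this collaboration, I am taking the Friday slot and recording every dish before the weekend.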